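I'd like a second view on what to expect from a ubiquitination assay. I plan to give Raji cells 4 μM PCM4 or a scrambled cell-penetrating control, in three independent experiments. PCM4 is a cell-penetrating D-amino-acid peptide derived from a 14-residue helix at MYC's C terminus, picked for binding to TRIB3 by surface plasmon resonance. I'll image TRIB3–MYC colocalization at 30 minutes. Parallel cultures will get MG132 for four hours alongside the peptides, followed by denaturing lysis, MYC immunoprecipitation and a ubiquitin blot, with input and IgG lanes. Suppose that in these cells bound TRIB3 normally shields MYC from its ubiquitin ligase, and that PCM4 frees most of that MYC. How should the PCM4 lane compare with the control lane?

The D-amino acids stand out, because a D-peptide forms a helix of opposite handedness and need not bind the partner of its parent sequence. Here, though, PCM4 was picked for binding to TRIB3, and you are supposing that it frees most of the bound MYC in cells. Its chirality is therefore no obstacle, and its protease resistance should help it last through the incubation.

Freed MYC becomes accessible to its ligase. MYC normally turns over in roughly half an hour, so four hours is ample for ubiquitinated forms to accumulate while MG132 blocks their destruction. Denaturing lysis ensures that the signal comes from ubiquitin attached to MYC itself.

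The PCM4 lane should show a stronger high-molecular-weight ubiquitin smear, extending upwards from MYC at roughly 60 kDa, relative to the amount of MYC precipitated. The scrambled lane should have a weaker smear from basal turnover, and the IgG lane should be essentially free of it. Input MYC should be broadly similar between treatments because degradation is blocked in both.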